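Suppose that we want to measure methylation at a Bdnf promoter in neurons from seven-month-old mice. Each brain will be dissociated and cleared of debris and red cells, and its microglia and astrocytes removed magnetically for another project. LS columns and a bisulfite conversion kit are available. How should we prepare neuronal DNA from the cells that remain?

The convenient route is to keep subtracting, using a non-neuronal antibody cocktail and saving what passes the magnet. Any purification of this kind ends with the target plus everything that the reagents failed to mark. A bulk measurement then gives a weighted average of them all.

In this case, each stray endothelial cell or oligodendrocyte contributes as much nuclear DNA as a neuron. If the promoter is more methylated in those cells, we will overestimate neuronal methylation, and variation in purity will pass for epigenetic differences between mice.

The cocktail is a reasonable starting point, since it can give at least 90% purity from adult brain. It can also leave both cell types behind, and laboratories disagree on how well it performs. We therefore begin with a pilot, taking RNA to compare Pecam1, Cldn5 and Olig2 with Map2.

Incubate the cells in 80 µL of cold buffer with 20 µL of cocktail for 5 minutes, then with 20 µL of anti-biotin beads for 12 minutes, and collect the column flow-through. Where endothelial markers persist, add 10 µL of CD31 MicroBeads at the bead step and test again, as the evidence for this is modest. Where Olig2 persists, try anti-O4 depletion before the cocktail. Finally, count the cells. There may be 450,000 or more, or only about 24,000, in which case choose a conversion and library method suited to low input.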